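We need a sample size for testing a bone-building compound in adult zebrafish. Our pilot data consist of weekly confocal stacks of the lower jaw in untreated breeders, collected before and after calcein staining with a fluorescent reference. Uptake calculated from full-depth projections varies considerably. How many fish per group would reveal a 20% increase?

For 80% power at a two-sided 5% significance level, each group needs about n = 16σ²/δ² fish, where σ² is the variance and δ is the difference sought. Both must describe bone.

Projected uptake is roughly U = B + C. Here B comes from bone and C from breeding tubercles, whose dead, keratinized caps admit calcein. Therefore,

Var(U) = Var(B) + Var(C) + 2Cov(B, C).

C collapses within a day wherever caps are shed and recovers after 7–14 days. Your variance thus includes skin renewal, while 20% of mean U overstates the intended bone effect. Prestaining subtraction leaves newly labeled caps in U.

To isolate B, reslice each stack, find the hollow cones near the surface, and erase the epidermal layer before projection. In an anatomically matched dentary region, compute (mean bone − mean background) / mean reference, and take the poststaining minus prestaining difference. Use its between-fish variance for σ² and 0.2 times its mean for δ.

There is no established correction factor for C. Compare your masked and unmasked values, and confirm the boundary in tissue sections.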